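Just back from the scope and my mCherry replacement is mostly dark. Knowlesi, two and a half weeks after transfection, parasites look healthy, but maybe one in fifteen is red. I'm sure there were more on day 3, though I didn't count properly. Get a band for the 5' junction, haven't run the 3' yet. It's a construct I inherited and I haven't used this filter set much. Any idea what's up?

Most likely you have a mixture of edited and wild-type parasites. The 5' band only shows that some integrated, and the day 3 signal could have been transient expression from unintegrated donor.

- Run the 3' junction and wild-type PCRs with a parental control. Both junctions plus strong wild type means a mixture, while a missing 3' suggests partial integration.
- If wild type is faint or absent, suspect stage-specific expression. Check the promoter, sequence the construct, and count red cells by stage using Hoechst.
- Check the filters with a known mCherry line. A Texas Red set suits it best.

If it's mixed, freeze some and clone now, before wild type takes over. Screen about 50 clones by fluorescence to get roughly three positives, or sort red cells first. If you need to retransfect, check the map. Short arms kilobases from a Cas9 cut can leave few parasites edited, so lengthen those to at least 800 bp.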